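A memory researcher might naturally assume that remembered dots drift toward four spots, one per quadrant of a shape. Fit four, and you get four. But pass each person's answer to another to remember, over and over, and more clusters emerge, in places the fit had missed.

An environmental chemist might likewise assume that plastic absorbs a pollutant in one phase. If there is also a quick opening burst, the single fitted rate comes out too fast, however handsome the curve. Each has dictated how many components exist, and the estimates bend to comply.

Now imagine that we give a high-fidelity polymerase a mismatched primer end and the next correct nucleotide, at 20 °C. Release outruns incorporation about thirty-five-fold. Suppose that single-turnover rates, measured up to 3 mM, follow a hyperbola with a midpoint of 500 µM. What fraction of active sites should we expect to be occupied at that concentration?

To answer half, you must dictate a count too. Our single binding event corresponds to the four spots or the single phase, and our midpoint is what bends. The analogies can't tell us which way. That takes knowledge of the enzyme, and in the one system characterised, the midpoint lies around four to thirteen times above the net Kd, perhaps because a loosely bound second nucleotide stimulates chemistry. If ours behaves similarly, occupancy is about 80 to 90 percent or more.

So neither slow chemistry nor a good hyperbola makes a midpoint an affinity. Put a reporter on the fingers domain, confirm that activity and fidelity survive, and titrate with a dideoxy primer from low micromolar upward. Then collect stopped-flow and quench data with the normal primer and fit them all together, adding a nucleotide-activated branch only if the gap persists.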